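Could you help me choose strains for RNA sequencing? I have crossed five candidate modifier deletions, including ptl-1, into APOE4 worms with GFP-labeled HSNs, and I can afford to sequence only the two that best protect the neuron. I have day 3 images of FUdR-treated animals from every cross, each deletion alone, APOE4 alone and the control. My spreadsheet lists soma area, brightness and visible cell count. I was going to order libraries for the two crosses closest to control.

A ranking from that spreadsheet could reject a real suppressor. Loss of ptl-1 itself gives a larger-looking, dimmer soma without more bagging, and faint cells can be miscounted as dead. Rescore before ordering.

1. Hide the genotypes and learn the two normal proximal axon routes from controls: directly ventral, or anterior and then ventral.

2. In 80–100 animals per strain, count axons with additional right-angle bends, unusual 45° stretches or anterior hooks. Keep these apparent guidance errors, since with APOE4 they increase during adulthood and track dysfunction.

3. Divide by axons scored and compare each cross with APOE4 alone by chi-squared test. Use traced length as support.

4. Record blebs, beads and absences as a second score, which may or may not separate your strains. Verify missing cells under Nomarski optics.

5. Measure bagging in siblings raised without FUdR. This matters because support for path scoring comes from a single laboratory, and your other modifiers may behave differently.

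Sequence the two crosses that most convincingly reduce both abnormal paths and bagging, provided their deletion-only strains stay near control.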